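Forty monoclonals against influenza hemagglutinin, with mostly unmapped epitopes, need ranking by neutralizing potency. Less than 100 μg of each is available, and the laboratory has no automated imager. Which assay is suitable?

I'd use a 96-well microneutralization assay with an NP ELISA readout. It needs only a plate reader and detects both head and stalk neutralizers, whereas hemagglutination inhibition misses stalk antibodies.

Run eight threefold dilutions in duplicate from 50 μg/ml, using about 15 μg per antibody. Preincubate with 100 TCID50 per well for an hour, add MDCK cells, and leave the antibody in, since washing it out can underrate stalk antibodies that act partly by limiting spread. At 18 to 20 hours, fix with 80% acetone, stain for NP and fit IC50s. Include virus-only wells, cell-only wells and a reference antibody on every plate, then repeat the leaders on another day.

If your monoclonals are murine, use biotinylated or directly conjugated anti-NP so a secondary can't detect them. Manual focus reduction, with antibody kept in the overlay, is good for confirming the best few, but tedious for forty.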